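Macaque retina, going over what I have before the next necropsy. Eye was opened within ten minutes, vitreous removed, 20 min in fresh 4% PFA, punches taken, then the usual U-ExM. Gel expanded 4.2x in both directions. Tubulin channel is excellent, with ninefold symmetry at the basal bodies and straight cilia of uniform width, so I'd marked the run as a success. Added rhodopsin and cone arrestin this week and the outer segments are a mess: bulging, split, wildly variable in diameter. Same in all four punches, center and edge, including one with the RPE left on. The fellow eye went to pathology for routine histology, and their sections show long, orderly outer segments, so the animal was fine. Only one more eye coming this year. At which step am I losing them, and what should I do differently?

Most likely at fixation, with the damage appearing during denaturation and expansion. Twenty minutes of PFA preserves microtubules but barely stabilizes disc stacks, so excellent tubulin says little about outer segments. Osmotic swelling during anchoring comes second. Handling is unlikely, given the uniform damage even under RPE.

Before the necropsy, section any leftover fixed tissue and stain it unexpanded for rhodopsin. Orderly outer segments place the damage after PFA, while swollen ones implicate the fixative or its buffer. Confirm that both fixative and anchoring solution contain 1x PBS, and rehearse on fresh pig eyes.

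Divide the next eye, with the RPE on, between these conditions:

- Give most of it 4% PFA for 3 hours, then 2% PFA for 24 hours, before punching. Denature for the full 90 minutes at 95°C. This is my best bet, as it protects outer segments in dog retina while still allowing roughly fourfold expansion. Macaque may differ, so keep the backups below.
- Keep 20 minutes of 4% PFA for cilia and weak antibodies.
- Give a piece 4% PFA with 0.1% glutaraldehyde for an hour at room temperature. Quench with fresh 0.1% sodium borohydride for 10 minutes.
- Put one in 2.5% glutaraldehyde with 2% PFA for EM as a fallback.

Compare rhodopsin and cone arrestin against unexpanded sections. Glutaraldehyde can restrict expansion, so check basal body diameter as well as gel size across conditions. Cryoprotect and freeze spare punches from the first three conditions for further attempts, though unfrozen ones keep their shape best. Your current gels remain useful for basal bodies and connecting cilia, but leave out outer segment measurements.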